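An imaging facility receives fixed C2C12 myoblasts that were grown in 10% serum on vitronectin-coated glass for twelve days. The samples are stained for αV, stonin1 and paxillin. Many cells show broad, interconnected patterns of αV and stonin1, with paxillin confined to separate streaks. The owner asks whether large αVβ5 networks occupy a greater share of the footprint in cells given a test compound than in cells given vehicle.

A hasty report might reject these samples because of their coating, and so discard perfectly usable networks.

**1. When does vitronectin cause trouble, and has it done so here?**

It causes trouble when large networks are needed within one to three days, for which fibrillar collagen I is the better coating. Vitronectin needs about ten days. These cultures had twelve, so the delay has already passed and nothing needs replating.

**2. Do the stains support calling these structures networks?**

They do. The structures are interconnected, contain αV and stonin1, and lack paxillin. The paxillin streaks are focal adhesions and are left out. Outlining by clathrin would lose most of the network area, but these samples already carry the appropriate markers.

**3. How should the facility answer the owner?**

It should analyze the slides as supplied. Segment the connected regions positive for αV and stonin1, using the same rules for both treatments. Divide network area by footprint area for each cell, average within each independent culture, and compare compound with vehicle.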